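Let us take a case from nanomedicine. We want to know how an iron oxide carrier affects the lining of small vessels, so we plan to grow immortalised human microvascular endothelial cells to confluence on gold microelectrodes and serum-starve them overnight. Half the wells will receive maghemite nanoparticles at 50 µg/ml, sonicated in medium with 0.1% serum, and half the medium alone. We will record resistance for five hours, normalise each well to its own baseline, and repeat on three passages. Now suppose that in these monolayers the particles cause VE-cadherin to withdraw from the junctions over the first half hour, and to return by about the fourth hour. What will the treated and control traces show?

I start with what the electrode senses. At low frequencies, around a few kilohertz, current passes mainly beneath and between cells, so resistance follows junctional tightness. The method relies on a confluent layer whose junctions contribute appreciably, and on additives that leave the electrode and medium electrically unchanged.

Do these cells qualify? Immortalised microvascular lines often form leakier barriers than primary cells, especially after starvation. To hide the response, though, their junctions would have to contribute almost nothing. These monolayers have junctional VE-cadherin to lose, so I expect a modest baseline to limit the size of the fall without abolishing it.

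I also wonder about the particles, since the method is usually used with soluble agents. Maghemite conducts poorly, and with a density near 5 g/ml, this dose occupies roughly 0.001% of the volume. Even complete settling from a few millimetres of medium would give the equivalent of only a few tens of nanometres of solid, scattered as porous aggregates on top of the cells. That could neither short the electrode nor seal the gaps. Dosing will disturb temperature and pH briefly, but the controls share that disturbance.

I therefore expect the control traces to stay near 1.0 after a brief handling transient, perhaps drifting slightly. The treated traces should fall below them over the first half hour, reach a trough around then or somewhat later, and climb back to about control level by four to five hours, showing a reversible increase in permeability.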